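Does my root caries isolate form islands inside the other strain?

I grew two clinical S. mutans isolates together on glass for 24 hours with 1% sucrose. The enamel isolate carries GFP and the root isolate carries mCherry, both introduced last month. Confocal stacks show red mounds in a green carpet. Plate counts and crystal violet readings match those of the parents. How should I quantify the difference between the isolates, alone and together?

Measuring those mounds now could credit the root isolate with a shape produced by its label. An mCherry construct can make one isolate clump and do nothing visible to another, and normal counts and biomass do not exclude that.

Make the two missing strains, so that you have each isolate in each color. Grow all four separately beside the untagged parents on at least three independent occasions. Image five or more sites per sample with a shared, spectrally distinct counterstain, adding fluorescent dextran to see glucan. Compare overall form, coverage, clump size and thickness, and discard any strain that consistently differs from its parent beyond replicate scatter.

If the untagged root isolate makes similar mounds, they are its own. If only its red version does, use root-GFP with enamel-mCherry, provided both pass. If all four pass, mix them both ways round. Then measure height, volume per area and overlap in 1:1 mixtures, with the same strains grown alone at equal total inoculum as references.

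Nobody knows how common this is, since the evidence is limited and qualitative, so test mCherry before abandoning it.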